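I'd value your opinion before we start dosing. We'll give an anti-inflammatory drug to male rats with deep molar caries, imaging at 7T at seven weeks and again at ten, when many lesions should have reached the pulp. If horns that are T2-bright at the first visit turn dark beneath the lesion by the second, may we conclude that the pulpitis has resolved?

Your inference treats the loss of a signal as a return to health. That holds only if healthy tissue lacks the signal and worsening disease cannot also remove it. Otherwise deterioration can pass for cure.

Neither condition is met here. Sound horns in young rats are routinely bright, so your first image wouldn't establish pulpitis, and your second would be a departure from normal. You could be crediting the drug for your sickest teeth.

Advancing inflammation broadens the bright area without a detectably higher peak, and a focal dark zone at an exposure suggests the most severe stage. Check each darkened tooth for exposure by micro-CT. Compare the extent of bright and dark pulp across adjacent slices with vehicle-treated and age-matched sound animals. Then stain matched sections for CD43 and CD68, expecting positive cells to be concentrated where the signal was lost.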